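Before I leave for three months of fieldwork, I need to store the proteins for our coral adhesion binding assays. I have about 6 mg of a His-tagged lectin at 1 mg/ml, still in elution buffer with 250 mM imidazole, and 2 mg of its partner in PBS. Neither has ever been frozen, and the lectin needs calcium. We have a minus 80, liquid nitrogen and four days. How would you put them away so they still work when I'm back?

I'd snap-freeze both and store them at minus 80, after a trial thaw.

1. On day one, desalt the lectin into 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM CaCl2 and 10% glycerol. Exchange the partner too, since phosphate precipitates calcium.
2. On day two, spin both, freeze one aliquot of each in liquid nitrogen, thaw quickly and spin again. Compare concentration and binding with unfrozen samples.
3. If they pass, freeze the rest on day three in single-use 50 to 100 µl aliquots, without concentrating.
4. If either fails, retest with 10% sucrose added, or keep it unfrozen in 50% glycerol at minus 20.

Split the tubes between freezers if possible, and save the binding results as your benchmark for when you return.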